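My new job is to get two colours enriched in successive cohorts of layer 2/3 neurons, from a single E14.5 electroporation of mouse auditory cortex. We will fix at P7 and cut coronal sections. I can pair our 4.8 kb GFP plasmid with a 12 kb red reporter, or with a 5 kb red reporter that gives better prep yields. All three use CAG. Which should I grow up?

I'm asking two things that start together to finish in different places. On a gel, that works only if the matrix holds one back more than the other. Molecules that run alike stay together.

Tissue probably does something similar, so the 5 kb red would follow GFP into the same cells. That would be ideal for co-expression and would leave me no cohorts to compare.

Which cohort would the long one mark? My instinct says fewer copies, earlier dilution, deep cells, but cortex does the opposite. Long DNA seems to reach mainly the ventricular surface, whose later-born neurons finish on top. Short DNA also reaches older cells that finish lower. So red-plus-green will mean later and shallower on average, and green-only will mean earlier and deeper.

I'll grow the 12 kb plasmid and check both preps uncut for supercoiling. For equal molarity I'll use 2.5 µg/µL red and 1 µg/µL green, under the ceiling of about 4 µg/µL. I expect broad overlap, with means a few tens of micrometres apart, but must measure that for this pair. I'll compare distances from the pia within each pilot brain, then swap fluorophores to check that dim deep cells aren't creating the pattern.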